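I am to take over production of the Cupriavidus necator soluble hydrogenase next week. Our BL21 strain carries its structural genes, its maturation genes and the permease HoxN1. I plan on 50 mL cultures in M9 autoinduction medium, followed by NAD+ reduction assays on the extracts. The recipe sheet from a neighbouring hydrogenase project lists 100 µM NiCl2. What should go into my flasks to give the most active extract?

I shouldn't copy that number. For my enzyme and medium, 1 µM is enough, and with HoxN1 present, 25–100 µM can cost substantial activity. Labs do get different answers: the IPTG-induced regulatory hydrogenase improves up to 100 µM, though with little replication. Nobody knows why the systems disagree.

So I'll check ours, with three flasks each at 0, 1, 25, 100 and 500 µM, reading final optical density and extract specific activity. If activity tops out at 1 µM, that becomes our recipe. Otherwise I'll take the lowest dose giving full activity and acceptable growth.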